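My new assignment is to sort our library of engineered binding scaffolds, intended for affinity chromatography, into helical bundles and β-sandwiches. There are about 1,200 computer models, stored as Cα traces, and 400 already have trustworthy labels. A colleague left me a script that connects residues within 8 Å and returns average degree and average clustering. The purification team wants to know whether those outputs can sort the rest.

If I ran this unchanged and saw overlap, I might blame the averages for ignoring sequence order. Yet I would only have tested them at 8 Å, where both architectures are full of connected triples. The likely useful contrast appears nearer 5.5 Å, when a helical turn still connects three residues mutually and a sheet seldom does. Going down to 5.0 Å would lose even the helical triangles.

So the hard-coded radius becomes a loop from 5.0 to 8.5 Å, with 0.1 Å spacing through the first ångström. Backbone neighbours stay linked. For every radius I'll recompute both outputs and fit a logistic model, choosing the winner from training scaffolds alone. Whole design families will stay aside for checking accuracy in each class. I also want to note how quickly performance falls on either side.

Restricting edges to chemical interactions would make the distance less delicate, but I can't do that with Cα traces. And the 5.5 Å expectation rests on good crystal structures, so my labelled models must confirm it before I sort the other 800.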